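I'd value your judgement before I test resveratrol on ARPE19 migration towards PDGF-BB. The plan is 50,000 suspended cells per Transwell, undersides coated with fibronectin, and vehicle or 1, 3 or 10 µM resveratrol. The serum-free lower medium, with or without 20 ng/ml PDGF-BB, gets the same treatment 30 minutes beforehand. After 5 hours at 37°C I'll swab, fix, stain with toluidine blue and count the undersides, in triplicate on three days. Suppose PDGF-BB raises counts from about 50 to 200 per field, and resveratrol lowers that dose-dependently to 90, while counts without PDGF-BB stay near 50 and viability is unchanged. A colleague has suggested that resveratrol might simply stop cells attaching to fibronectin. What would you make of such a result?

To be counted in a Transwell, a cell has to settle on the filter, squeeze through a pore, and hold on to the fibronectin underneath during fixing and staining. That is true whether it wandered through at random or was drawn by PDGF-BB. So my thought about attachment was that a weaker grip could lower the counts without any change in chemotaxis.

But let me follow that through. The cells without PDGF-BB meet the same coating and the same resveratrol, and they need the same grip. If poor attachment took the stimulated count from 200 to 90, a loss of 55%, it should also take the baseline from 50 to roughly 23. With triplicates on three days you would see that, yet the baseline stays near 50. A general failure to stick to fibronectin doesn't fit, so I'd drop my suggestion. Viability is unchanged too, and five hours is too short for differences in cell division to produce a gap like this.

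That leaves the part of the response that depends on PDGF-BB. It adds about 150 cells per field with vehicle and only about 40 at the top dose, which is roughly 73% inhibition, with the lower doses giving a graded effect. I'd read that as resveratrol dose-dependently inhibiting PDGF-BB-induced migration of ARPE19 cells while sparing their basal movement, and I'd run the experiment as you've planned it.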